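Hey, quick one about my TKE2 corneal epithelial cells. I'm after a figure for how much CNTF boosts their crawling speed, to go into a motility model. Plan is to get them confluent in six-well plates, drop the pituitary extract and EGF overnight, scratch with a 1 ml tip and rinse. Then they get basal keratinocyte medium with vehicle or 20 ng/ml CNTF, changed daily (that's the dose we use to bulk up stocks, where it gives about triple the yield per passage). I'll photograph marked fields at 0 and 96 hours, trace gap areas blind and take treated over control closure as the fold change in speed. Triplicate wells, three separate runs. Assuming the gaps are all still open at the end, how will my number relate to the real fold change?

Let's draw the gap and ask what fills it. Cells crawl in, but they also divide, and their daughters spread and keep the sheet advancing. Photographs at 0 and 96 hours add these together.

Now we walk through what the cells meet. The tip removes deposited matrix and can score the plastic, while the rinse clears debris and wound signals. Low-calcium basal medium loosens junctions, and daily changes remove secreted factors. Both arms share all of this, so it should mostly affect absolute closure, provided the vehicle matches any carrier protein.

CNTF is what differs, and we know it has a second job, because this very dose triples your yield. That is about 1.6 extra net doublings per passage, through division or survival, and four days is roughly a passage. Could confluence and overnight starvation protect us? They quieten the cells initially, but scratching releases contact inhibition, and we then give fresh growth stimulus to just one arm every day. The controls spend four days without supplements and may thin out. We needn't get the full tripling in basal medium, since even 50% more cells near the edge could rival a moderate effect on crawling. Open gaps spare us a ceiling on closure, but don't separate these contributions.

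So your number will most likely overestimate the real fold change, and could exceed one with no change in speed at all. We can't just divide by three, because area doesn't scale simply with cell number. Instead, we should pretreat both arms with mitomycin C, titrated to stop EdU incorporation without killing cells, and measure edge advance repeatedly over roughly 12–24 hours, checking that densities stay matched. For the model, time-lapse tracking of non-dividing cells over that window gives us the most direct speed ratio.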